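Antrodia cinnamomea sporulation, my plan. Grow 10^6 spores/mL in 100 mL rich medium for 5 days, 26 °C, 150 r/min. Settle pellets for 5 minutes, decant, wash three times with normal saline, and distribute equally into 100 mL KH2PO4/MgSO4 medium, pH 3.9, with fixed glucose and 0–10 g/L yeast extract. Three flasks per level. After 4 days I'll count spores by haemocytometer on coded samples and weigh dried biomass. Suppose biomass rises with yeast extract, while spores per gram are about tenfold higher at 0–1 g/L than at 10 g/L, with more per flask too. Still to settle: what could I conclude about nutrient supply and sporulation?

Following the spores from the starter culture, most free ones will leave with the decanted medium and washes, since they barely settle in five minutes. Those trapped in pellets are shared equally among flasks. The saline could briefly stress the mycelium, but it is a mild exposure, and every pellet receives it before being assigned to a medium. To explain your result, it would need to have a large effect that appeared only at low yeast extract, which would still make the response dependent on nutrients. A few washes are unlikely to rival four days in different media.

New spores can then enter the liquid, stay caught in pellets or germinate and cease to be counted. Richer medium could favour both kinds of loss. To erase a tenfold difference, however, it would have to hide about 90% of the spores relative to the poor medium. That is less likely than a shift from vegetative growth to sporulation, and it should be evident as abundant germ tubes or trapped spores in a squashed pellet when you count.

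At the last step, dividing by dry weight could make unchanged spore production look lower simply because the rich cultures grew more. Your higher count per flask at low yeast extract rules that out as the whole explanation, although biomass still contributes to the ratio. For example, threefold more biomass at 10 g/L would make the difference per flask about threefold, so report both measures.

You could conclude that, at fixed glucose under these conditions, restricting yeast extract to 0–1 g/L favours sporulation and raises the four-day spore yield, while plentiful yeast extract favours mycelial growth. Because yeast extract supplies nitrogen, vitamins, carbon and some buffering together, attributing the response specifically to nitrogen limitation would take a defined add-back experiment.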